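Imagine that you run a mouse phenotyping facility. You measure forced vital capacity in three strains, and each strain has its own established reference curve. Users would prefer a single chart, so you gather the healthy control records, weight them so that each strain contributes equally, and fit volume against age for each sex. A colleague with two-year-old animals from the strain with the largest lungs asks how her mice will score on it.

You probably want to answer "higher." Before you do, ask which mice supplied the old end of the chart. Take each age band, multiply each strain's count by its statistical weight, and divide by the band's weighted total. If her strain's share climbs with age, your curve will blend aging with a shift toward bigger lungs, and decline will look too gentle. And because you fitted a new model, the established curves set no ceiling on it.

We appear to have this problem in people, although the cause hasn't been confirmed. For a woman of average height older than about 78, the pooled GLI 2023 equation predicts a larger forced vital capacity than any GLI 2012 group, Europeans included. For a man, that happens at about 91. Switching lowers their percent predicted.

For your mice, you must find out directly. Overlay the curves for each sex and look for crossings. Multiply each animal's old percentage by its old prediction over its new one. Then try a simple average of the three established curves, which holds the mix fixed, and show her both answers if they disagree.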